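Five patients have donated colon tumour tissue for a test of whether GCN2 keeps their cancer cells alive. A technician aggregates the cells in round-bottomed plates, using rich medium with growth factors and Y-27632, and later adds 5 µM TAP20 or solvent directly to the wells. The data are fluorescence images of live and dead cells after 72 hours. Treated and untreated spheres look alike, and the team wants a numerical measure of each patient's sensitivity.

Begin with how the signal arises. A region's fluorescence is light from dead cells plus background, so its corrected value is

F = integrated density − (region area × mean background).

Next consider where cells die. Outer cells consume nutrients as these diffuse inward, so the core can depend on GCN2 without imposed starvation. We therefore allow about three days for compaction and measure core and rim separately.

Some cells die anyway, making the drug effect

D = F(drug) − F(solvent),

with both terms measured in the same medium.

However, D can approach zero either because cells do not need GCN2 or because something prevents their death. Y-27632 can do the latter. Neither replication nor amino acid restriction removes that ambiguity while it remains in every well, so these patients' sensitivities are undetermined.

It follows that each patient needs two values of D at 72 hours, one with Y-27632 maintained and one with it washed out before dosing. They are comparable only if withdrawal is tolerated and sphere size and compaction match. A clearly positive core D that appears only after washout indicates masking, and that value measures the response. Cleaved caspase-3 or PARP then confirms apoptosis. Masking is thinly documented and laboratory findings are mixed, so measure both values before assuming it.

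A zero after washout leaves further explanations. The death response apparently requires functional TP53, which calls for genotyping and a responsive wild-type spheroid control. The drug might also be inactive, which calls for testing its blockade of starvation-induced ATF4. Glutamine restriction cannot arbitrate, because inhibition kills starved cells in some hands and protects them in others. It remains exploratory, requiring a starved solvent arm and knockdown confirmation.

Lastly, D measures only death. GCN2 can sustain proliferation independently of ATF4, so growth needs its own measurement, verified by knockdown because inhibitors behave differently.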